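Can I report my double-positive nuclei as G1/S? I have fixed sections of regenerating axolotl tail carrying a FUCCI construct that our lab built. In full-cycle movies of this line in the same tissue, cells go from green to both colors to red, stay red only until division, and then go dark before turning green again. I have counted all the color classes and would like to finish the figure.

The standard approach calls every double-positive nucleus G1/S, and it overcounts when the Cdt1 probe returns before division. That can happen with the axolotl Cdt1-mVenus and Geminin-mCherry reporter, giving a second overlap at G2/M. People in that position need EdU for longer than G2 plus M before fixation, so that they can score unlabeled double-positives as G1/S and labeled ones as G2/M.

Your cells, however, stay red only until they divide. The movies cover the entire cycle in the relevant line and tissue, and they contain just one overlap. You have no second population to remove, so a long EdU pulse would add nothing to this assignment.

So yes, go ahead. Divide the double-positive count by all nuclei scored and plot it as G1/S. Report green as G0/G1 and red as S/G2, with mitoses identified separately by their condensed chromosomes.

Experience with these reporters varies between labs, so cite your movies in the legend, and check the order again if you ever switch construct or species.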